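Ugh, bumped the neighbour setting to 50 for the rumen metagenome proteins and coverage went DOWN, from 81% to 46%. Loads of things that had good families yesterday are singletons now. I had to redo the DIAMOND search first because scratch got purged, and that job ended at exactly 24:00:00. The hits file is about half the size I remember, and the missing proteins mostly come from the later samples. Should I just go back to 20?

Not yet. The DIAMOND job almost certainly hit a 24-hour wall-time limit and left a partial hits file. It works through queries in order, which explains the missing later samples. More neighbours should not create singletons on this scale, and going back to 20 won't restore missing hits.

1. Confirm with `sacct -j JOBID --format=JobID,State,Elapsed,Timelimit` if you use Slurm, and look for TIMEOUT. The last query in the hits file will probably sit about halfway through your FASTA.

2. Split the queries into chunks and run a job array, each against the full database. Half took a day, so eight chunks should take roughly six hours each on the same resources. Request twelve.

3. Keep the original search settings, but check that `--max-target-seqs` comfortably exceeds 50, say 100 or more. The default of 25 would cap your neighbour lists.

4. Before concatenating, check that every task exited successfully and that nearly all proteins from every sample appear as queries. Self-hits make this easy to count, provided you keep them.

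5. Cluster at 20 to check that you recover about 81%, then try 50. Keep 50 only if it adds coverage without merging distinct families. If your method is superparamagnetic clustering, extra links can spoil existing families, so check those separately from the newcomers. If they worsen, freeze the families from 20 and cluster one representative of each with the unassigned proteins at 50.

Save a compressed copy of the finished hits outside scratch, and make clustering depend on search success (`--dependency=afterok:JOBID`) so that a partial file can't slip through again.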